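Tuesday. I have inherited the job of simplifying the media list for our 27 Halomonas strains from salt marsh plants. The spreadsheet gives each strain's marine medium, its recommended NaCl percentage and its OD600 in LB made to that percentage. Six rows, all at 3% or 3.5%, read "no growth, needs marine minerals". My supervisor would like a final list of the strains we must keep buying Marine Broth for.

I cannot sign off those six yet. Nobody added a mineral, and each was tried at just one salt level, borrowed from another medium. The NaCl requirement often rises in LB, so most of them may simply need more.

My first job is therefore 8% LB: 10 g tryptone, 5 g yeast extract and 80 g NaCl in total per litre. I will make 2% as the fallback and test all 27, since relatives need not behave alike.

Precultures go straight into those broths, with the original medium as a viability check, at 28 °C or 37 °C according to which is nearer each recommendation. I will hold clear tubes for 14 days from frozen stock.

Growers get replicate curves from OD600 0.05 to plateau, with matching blanks. I will choose using peak OD600 and the ln(OD600) slope over at least two exponential hours, then confirm rescues by another passage and enter medium and salt together.

Only strains failing at recommended, 2% and 8% NaCl go on the purchasing list, marked "cause unknown".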